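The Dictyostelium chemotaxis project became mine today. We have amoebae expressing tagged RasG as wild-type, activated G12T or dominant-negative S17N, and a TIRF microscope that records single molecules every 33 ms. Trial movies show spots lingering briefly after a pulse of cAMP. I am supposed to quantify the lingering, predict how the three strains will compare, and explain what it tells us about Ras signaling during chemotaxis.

My instinct is to put G12T first and S17N last. But lingering only tells me that RasG may be holding something slow, and activators qualify. In mammalian cells given EGF, SOS1 can be trapped roughly twice as much as BRAF. Inactive KRAS S17N grips SOS1, which probably explains how it can linger more than oncogenic KRAS. Labs disagree on how general that is, so I have to check it in amoebae.

1. I will list each variant's exchange factors and effectors, then track them under the same cAMP pulse. This matters most, since their mobility determines my prediction.
2. I will estimate trapping as Σ pᵢfᵢ, weighting each free or bound state's trapped fraction by the share of time spent there. If the activator is slow and S17N rarely releases it, S17N could lead.
3. My low reference will be wild-type RasG with receptor signaling suppressed, since these cells make their own cAMP.
4. I will image below one molecule/µm², before the pulse and at matched times afterward, because variants may peak at different moments.
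5. I will begin with tracks of at least ten frames, a 50 nm radius and a five-frame minimum residence, checking these against our localization precision. I will report trapped time over tracked time, event frequency and zone size.
6. Separately, I will count molecules as immobile if their 200 ms diffusion coefficient is below the 95th percentile for fluorophores fixed on glass.
7. I will compare whole distributions of zone size with each partner's. Differences may be small, and durations are unlikely to help.
8. I will image RasG and the suspected partner in two colors, compare area-normalized pair distances against an inert membrane protein, and measure GTP loading by pull-down.

Heavy trapping, low loading and activator colocalization would point to unproductive upstream binding. I will claim causation only if depleting that activator reduces the trapping.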